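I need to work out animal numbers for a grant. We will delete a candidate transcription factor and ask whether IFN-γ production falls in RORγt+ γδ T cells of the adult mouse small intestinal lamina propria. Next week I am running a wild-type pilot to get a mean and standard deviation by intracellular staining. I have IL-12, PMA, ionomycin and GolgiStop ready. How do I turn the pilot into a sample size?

These cells reveal more IFN-γ capacity after IL-23 priming than after IL-12, chiefly because more IL-17A/IFN-γ double producers respond. An IL-12 pilot would power your study around a low baseline skewed toward single producers. Omitting priming would leave almost no signal for the deletion to reduce.

Order mouse IL-23 and give 40 ng/mL for 3 hours in complete medium at 37°C, without a transport inhibitor. Follow with PMA (50 ng/mL), ionomycin (750 ng/mL) and GolgiStop (1 µL/mL), all final, for 3.5 hours. Wash in cold PBS and stain for viability, surface markers, RORγt and both cytokines.

Express double plus single IFN-γ producers as a percentage of live RORγt+ γδ T cells, less the monensin-only value. Include unprimed PMA/ionomycin with monensin. Also run paired IL-12 wells at 20 ng/mL, because support for the IL-23 advantage is still slim.

Take the standard deviation, s, from the IL-23 wells and choose the smallest meaningful drop, d. Roughly 16s²/d² mice per genotype gives 80% power at a two-sided 5% level.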